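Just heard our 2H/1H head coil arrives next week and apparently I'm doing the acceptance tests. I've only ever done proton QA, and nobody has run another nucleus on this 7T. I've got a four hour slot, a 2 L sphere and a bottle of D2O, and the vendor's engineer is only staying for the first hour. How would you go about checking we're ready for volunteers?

Spend the engineer's hour proving that the scanner can transmit and receive deuterium, about 45.7 MHz. Confirm now that the multinuclear licence, amplifier, interface and coil files are installed.

1. Beforehand, fill the sphere with about 1% D2O and 4 to 5 g/L salt for loading, and leave it in the magnet room overnight. Ask facilities to identify the room's lighting breaker, possibly in the technical room, and confirm you can safely switch it.
2. With the engineer, check coil recognition, signal on every channel and SAR monitoring for both nuclei. Save working FID and CSI protocols, and get the factory test results.
3. In hour two, run your proton QA, shim on protons, and sweep the deuterium voltage to find the 180° null. Halve that for 90°, using a TR of at least 2 seconds.
4. In hour three, record SNR, linewidth, a noise-only scan and a coarse CSI, looking for spikes, dead channels and misalignment with the proton images. Compare noise with the lights on, switched off and isolated at the breaker, since some lighting electronics may stay powered and add noise that proton QA misses. If breaker-off is repeatably quieter, use it for calibrations and volunteers, provided you can still monitor them.
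5. In hour four, replug, reposition and repeat, aiming for SNR within about 10%. Run the full volunteer protocol and check for heating.

Bring a bottle of plain saline too, since its natural abundance signal resembles a head's, and keep some neat D2O for finding the frequency.

You're ready when results meet the vendor's specification and you have local safety sign-off and ethics cover. Unverified deuterium SAR limits would stop me.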